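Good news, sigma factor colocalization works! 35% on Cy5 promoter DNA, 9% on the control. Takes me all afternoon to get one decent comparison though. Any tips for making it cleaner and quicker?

Nearly fourfold over the control is a good start. The biggest time saver is usually to put promoter and control DNA in the same lane, so that one movie gives you both at identical protein concentration and surface quality.

1. Load the DNAs sequentially. Attach the Cy5 promoter DNA, record its positions, then add the Cy5 control and image the same field again. The new spots are your controls. Aim for roughly 0.1 to 0.2 spots per square micron in total. If holding the field is awkward, use adjacent lanes and one protein mix.

2. Find out what the 9% represents by scoring positions without DNA. A similar value means surface sticking or chance overlap, so lower the protein concentration and use fresh PEG slides with about 0.1 mg/mL BSA. A much lower value means binding to the control DNA or its dye.

3. Reduce nonspecific DNA binding. Assuming you're using holoenzyme, start at 1 to 5 nM, preformed with excess core, and keep both DNAs short and equal in length. Polymerase likes ends and AT-rich stretches. For stable open complexes, a brief wash with 10 to 50 µg/mL heparin removes much of the background, but skip that if you want transient binding. Some dye pairs stick together, so if background persists, you can test the Cy5 by building in a restriction site beside it and cutting it off after mapping, before adding protein.

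4. Take snapshots when you only need occupancy. Once binding plateaus, record about ten frames in each of five to ten mapped fields. Around 300 DNAs of each type gives a counting error below three percentage points, after which independent repeats are worth more than extra spots.

5. Automate the scoring. Register the channels with beads each session, then batch process with a fixed threshold and a radius of about one to two pixels, requiring two or three consecutive frames.

Prepare slides in batches, store them vacuum sealed at −20 °C, and freeze protein in single-use aliquots. I'd start with the blank positions, since today's movies can already tell you whether the surface or the DNA needs attention.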